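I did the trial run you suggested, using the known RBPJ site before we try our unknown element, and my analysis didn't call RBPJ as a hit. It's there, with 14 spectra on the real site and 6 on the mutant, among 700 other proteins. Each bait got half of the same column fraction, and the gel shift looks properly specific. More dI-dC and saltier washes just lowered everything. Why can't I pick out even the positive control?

Most likely the pulldown worked but gave too little contrast for your scoring. Counts of 14 and 6 suggest roughly twofold enrichment, but numbers that small from one pair can't be distinguished from sampling noise among 700 proteins. Some RBPJ on the mutant is expected, since it also binds DNA nonspecifically, so any filter requiring absence from the control will reject it too.

Reanalyse the raw files by peptide intensity, keeping shared proteins, normalising to the background and ranking by wild-type to mutant ratio. Then compare dilutions of both eluates by RBPJ western or gel shift to measure the real difference.

If that difference is large, only the measurement needs fixing. Return to your original dI-dC and salt, and run three or four replicate pairs with label-free or TMT quantification and a moderated test such as limma.

If it really is only twofold, gel shift the supernatants. If only wild-type beads substantially deplete RBPJ, put the mutant supernatant on fresh wild-type beads and the wild-type supernatant on fresh mutant beads, then compare those eluates. The first round removes sticky proteins from both halves and RBPJ from the control.

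If mutant beads deplete it too, they probably carry so much DNA that weak binding captures RBPJ, whereas a gel shift uses trace probe. Try three- and tenfold less bait, add free mutant duplex to both reactions, and check that the mutation destroys the core without leaving another site. Repurifying the wild-type eluate is the fallback.

Move to your unknown element once RBPJ ranks near the top without your having to look for it.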